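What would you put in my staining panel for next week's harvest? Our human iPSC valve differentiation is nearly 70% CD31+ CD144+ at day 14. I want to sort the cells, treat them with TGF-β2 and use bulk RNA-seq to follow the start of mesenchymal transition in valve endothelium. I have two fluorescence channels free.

Best answer: Within the live CD144+ gate, collect only LEPR+ CLDN5− cells. CD31 and CD144 alone would mix CLDN5+ vascular cells into your treatment wells. LEPR retains valve along with chamber endocardium, whereas spending a channel on NPR3 would cost you the valve cells. Choose antibodies recognizing extracellular regions, prove that the CLDN5 reagent stains living vascular cells, and set cutoffs with fluorescence-minus-one controls. Expect endocardial enrichment rather than pure valve cells. The approach has had limited testing, so do a practice sort and compare TMEM108 and PREX2 between fractions by qPCR.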